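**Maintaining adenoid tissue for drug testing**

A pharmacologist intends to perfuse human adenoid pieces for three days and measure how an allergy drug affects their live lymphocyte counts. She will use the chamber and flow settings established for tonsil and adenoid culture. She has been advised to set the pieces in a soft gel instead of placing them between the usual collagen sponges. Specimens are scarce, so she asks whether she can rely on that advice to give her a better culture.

Between sponges, perfused adenoid sheds immune cells and loses viability, so lymphocytes disappear even without a drug. Yes, she can rely on the advice: 0.5% agarose improves both retention and survival in this tissue, though that does not mean every cell is preserved. She should embed four 3 mm cubes per chamber in 300 µL of it at 40 °C and begin perfusion once it has set. Drug and vehicle groups should be mounted alike, and both should stay in the gel until she counts live cells per piece on day three.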